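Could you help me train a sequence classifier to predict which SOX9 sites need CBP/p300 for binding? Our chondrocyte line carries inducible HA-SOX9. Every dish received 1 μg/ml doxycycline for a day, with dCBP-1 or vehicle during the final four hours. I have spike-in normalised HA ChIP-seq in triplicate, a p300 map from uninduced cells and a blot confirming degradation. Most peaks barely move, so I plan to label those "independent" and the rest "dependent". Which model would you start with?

Each peak height arises from two things: how much SOX9 is in the nucleus and how well each molecule binds there. Below saturation, these roughly multiply. Brief CBP/p300 degradation can boost an inducible transgene, so if SOX9 doubled, a site where binding halved would be labelled "independent". Spike-in scaling leaves that error intact, and any classifier would learn it. Secure the labels before choosing a model.

1. Quantify nuclear HA-SOX9 by immunoblot in both arms on your exact schedule. Evidence for the boost is limited to one cell line, so yours may behave differently.
2. If the amounts agree, keep your data. Otherwise, titrate doxycycline under dCBP-1 until SOX9 equals the vehicle level.
3. Redo the ChIP at those doses, verifying abundance and degradation in that batch. Dividing the old peaks by band intensity is unsafe, because binding can saturate or be cooperative.
4. Assess previously p300-rich and p300-poor sites separately, and corroborate with a catalytic inhibitor, again checking SOX9 levels.

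Then assign labels and start with regularised logistic regression on motif scores.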